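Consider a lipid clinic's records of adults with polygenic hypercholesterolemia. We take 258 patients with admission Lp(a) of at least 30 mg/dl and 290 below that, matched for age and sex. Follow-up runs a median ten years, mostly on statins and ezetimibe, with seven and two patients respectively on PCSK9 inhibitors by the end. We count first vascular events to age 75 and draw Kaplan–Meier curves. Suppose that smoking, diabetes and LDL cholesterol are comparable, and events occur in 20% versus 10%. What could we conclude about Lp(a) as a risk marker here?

Let's put the counts on the board first. We have about 52 events among 258 patients with high Lp(a) and 29 among 290 with lower levels. That gives a risk ratio of about 2, with a rough 95% interval of 1.3 to 3.1, so chance is an unlikely explanation.

We might worry about the PCSK9 inhibitors, since they lower both LDL cholesterol and Lp(a), the latter by roughly a quarter, and were used more in the high group. However, we classified patients by their admission values, so later treatment cannot move anyone between groups. Only 2.7% and 0.7% received these drugs, probably for just part of follow-up. Any protection would mainly remove events from the high group and slightly shrink the association.

We can also try the harshest case, in which all seven treated high-Lp(a) patients had events and neither of the other two did. Dropping all nine leaves 45 of 251 against 29 of 288, or about 18% versus 10%. The ratio is still about 1.8. There is no reason to exclude them from the main analysis, particularly as an event may have prompted the prescription.

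Could unequal observation explain the gap? One group would need something like twice the time at risk, which nothing here suggests, and the Kaplan–Meier curves account for differing follow-up. Age, sex, smoking, diabetes and LDL cholesterol are already comparable.

We can therefore conclude that admission Lp(a) of at least 30 mg/dl marks roughly double the risk of a first vascular event in these patients, about ten percentage points more, despite conventional lipid-lowering treatment. We would report that with the curves, a log-rank test and a hazard ratio. It supports Lp(a) as a risk marker in this population, though it does not by itself show that lowering Lp(a) would prevent events.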